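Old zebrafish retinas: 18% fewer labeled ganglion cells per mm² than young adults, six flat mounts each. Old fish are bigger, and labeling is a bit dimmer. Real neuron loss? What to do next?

I wouldn't call it loss yet. Zebrafish retinas keep growing through adulthood, both stretching and adding cells at the margin, so density can fall without any neurons dying. A retina with just 22% more area and the same cell number would give your entire 18% drop.

I'd work through it in this order:

1. Estimate total cells per retina from the mounts you have. Outline each in Fiji and multiply area by density, sampling central, middle and peripheral zones in every quadrant and weighting by zone area. Equal or higher totals in old fish point to growth. Check that the margins are intact, since tissue lost in dissection lowers totals and can skew mean density. If they aren't, compare density in zones preserved in every mount, placed relative to the optic disc and allowing for eye size.

2. Check whether dim cells are being missed. Hand-count a few matched fields blind, ideally with DAPI. If nuclear density in the ganglion cell layer holds up while the labeled fraction falls, suspect labeling, bearing in mind that the layer includes displaced amacrine cells. Confirm with an independent marker such as Rbpms2, staining both ages together.

3. If totals are still lower, count axons in optic nerve cross sections, which doesn't depend on your label. A negative TUNEL stain wouldn't exclude slow loss.

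Treat each fish as one replicate and look at the confidence interval, since 18% could be noise with six per group. For the next cohort, record body length and eye diameter, and include size-matched fish of different ages if you can.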